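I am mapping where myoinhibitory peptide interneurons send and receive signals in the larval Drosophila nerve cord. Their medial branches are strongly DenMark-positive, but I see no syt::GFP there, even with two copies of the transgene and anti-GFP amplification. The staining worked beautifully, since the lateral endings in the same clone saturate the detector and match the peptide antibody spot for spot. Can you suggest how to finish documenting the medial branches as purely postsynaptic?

The spot-for-spot match with the peptide is what catches my eye. It suggests that your syt::GFP is riding mostly on dense-core vesicles. You have thus shown excellent detection of peptide stores, but you have not shown detection of the small clear vesicles used at classical synapses. Amplification cannot be trusted to reveal a pool that the reporter barely enters.

I would proceed in this order.

1. Repeat the clones with nsyb::GFP, keeping DenMark and the peptide antibody. This is the most informative change you can make.
2. Inspect the medial branches for peptide-free nsyb::GFP puncta. Finding them points to mixed input and output. Finding none with either reporter supports your interpretation.
3. Take disputed branches to serial-section immunogold electron microscopy. Accept clear-vesicle clusters or a dense bar facing a postsynaptic thickening, since classic T-bars may be scarce. Peptide labeling will miss many medial profiles, so a low count does not establish that output is rare.

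The evidence for this reporter bias comes from one cell class, so let these checks decide. Leave out "purely postsynaptic" until they do.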